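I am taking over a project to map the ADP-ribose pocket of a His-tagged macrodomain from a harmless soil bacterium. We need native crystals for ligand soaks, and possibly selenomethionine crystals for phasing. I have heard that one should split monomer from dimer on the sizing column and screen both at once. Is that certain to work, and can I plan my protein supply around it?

Does it work for the bacterial protein behind this advice? Yes. Its dimer crystallizes in several conditions, and the same purification gives selenomethionine crystals. That makes the recipe workable, without showing that it beats the alternatives or will crystallize my macrodomain.

The reason to follow it is that only that protein's dimer, a minor peak at first, is said to crystallize. Taking just the main peak would miss it. The dimer reportedly overtakes the monomer within roughly three days at 4 °C, yet refrigerated protein gradually stops giving crystals.

So I will concentrate each pool, trying 15–20 mg/mL first, and screen it immediately. Leftovers go into liquid nitrogen, and a thawed aliquot must crystallize before I count on them.

If dimer gives reproducible hits but runs short, I can set fresh replicates, refrigerate a little of that preparation for three days, separate it, and immediately set its dimer at identical concentration and conditions. Only an equally good result would justify ageing more. For now, I am budgeting a new preparation for the soaks.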